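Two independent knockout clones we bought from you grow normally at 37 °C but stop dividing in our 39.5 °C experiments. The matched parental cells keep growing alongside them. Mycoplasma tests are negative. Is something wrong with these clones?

Probably not. Two independent clones behaving alike while the parent keeps growing suggests a real knockout phenotype. Some genes are dispensable at 37 °C but needed under heat stress, for example because their products stabilize a protein complex.

The main alternative is a shared off-target edit or a trait inherited from a subpopulation of the parent. These checks will tell them apart:

- Re-express the wild-type gene in both clones alongside an empty vector control. Restored growth at 39.5 °C is the most decisive evidence that the knockout is responsible.
- Test two or three unedited single-cell clones. If they also stop, clonal variation is likely, and they are better controls than the parental pool.
- If rescue fails despite good expression, test a knockout pool made with a different guide. Normal growth despite efficient knockout would point to a problem specific to the clones.

For the next run, seed at equal density and count live cells daily at 37, 38.5 and 39.5 °C, verifying the shelf temperature independently. Return some plates to 37 °C after 48 hours to see whether they recover. If you need dividing cells, a lower temperature or shorter exposure may work.

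If the results point to the clones, send us their IDs, lot numbers and growth curves so we can investigate.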